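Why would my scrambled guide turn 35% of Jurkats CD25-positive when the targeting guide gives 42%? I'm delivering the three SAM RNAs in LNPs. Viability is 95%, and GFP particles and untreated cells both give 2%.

My best bet is excess MS2-p65-HSF1, which can activate promoters without a targeting guide. CD25 is highly responsive to NF-κB, so may be especially susceptible. Your GFP control argues against the lipid alone.

1. Deliver each mRNA alone and both without guide, keeping total RNA constant with GFP. Also titrate separately packaged MS2-p65-HSF1 from 100 to 0.1 ng, plus zero, with 80 ng dCas9-VP64 and 100 ng targeting or scrambled guide per 100,000 cells. Around 0.6 ng may be enough, over 100-fold below an equal-mass mix. Choose the lowest dose that nearly maximises the gap between guides while scrambled stays near 2%.

2. The RNA preparations could be triggering innate sensing, since long transcripts can carry more dsRNA than GFP, and IVT guides bear immunostimulatory triphosphates. Check IFIT1 by qPCR at 6 and 24 hours. If it rises, use cellulose-purified, modified mRNA and synthetic guides.

3. The scrambled guide could have an off-target effect. If background disappears with two other non-targeting guides made the same way, simply replace it.

Run these on one plate and stain for CD25 and CD69 at 24 and 48 hours. A rise in CD69 would support general activation. Compare CD25 intensity too, because similar percentages can hide much brighter expression with the targeting guide.

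For now, I wouldn't count 42% versus 35% as specific activation. If lowering MS2-p65-HSF1 doesn't separate them, try dCas9-VP64 with two or three pooled guides. If CD25 is only your positive control, switch to a marker less sensitive to T cell activation once the background is fixed.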